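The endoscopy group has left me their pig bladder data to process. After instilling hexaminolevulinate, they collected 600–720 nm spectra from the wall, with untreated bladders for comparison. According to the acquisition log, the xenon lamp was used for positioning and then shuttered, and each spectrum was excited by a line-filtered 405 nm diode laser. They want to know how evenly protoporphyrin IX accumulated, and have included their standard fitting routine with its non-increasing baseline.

The standard routine assumes that the background never rises, and its weakness is that it cannot represent reflected lamp light. When excitation comes from a white lamp behind a blue filter, leakage can overwhelm autofluorescence and tip the spectrum upward. The fit then has larger errors and probably reads weak porphyrin too low. For such data I would switch to a linear baseline that can slope in both directions.

Seeing xenon in the log made me pause, but that lamp was shuttered before acquisition. The only light entering the bladder during measurement was the filtered laser line. With no broadband light available to reflect, the background should be tissue autofluorescence, which does decline over these wavelengths. The routine's assumption matches the experiment.

I am keeping it, then. The untreated bladders provide the ordinary blank check, where I expect downward spectra and featureless residuals. Then I'll fit the treated walls, report each porphyrin amplitude with its confidence interval, and describe the variation between sites. Nothing here calls for rewriting their baseline.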